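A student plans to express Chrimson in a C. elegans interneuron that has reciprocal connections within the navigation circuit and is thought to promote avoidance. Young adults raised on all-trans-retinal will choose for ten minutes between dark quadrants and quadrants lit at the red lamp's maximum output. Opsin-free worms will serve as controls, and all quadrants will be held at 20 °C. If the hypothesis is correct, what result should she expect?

Model answer: Heating by the lamp can be set aside because the quadrants share one temperature. However, the prediction rests on a single, extreme input to a network with feedback.

The output of such a network need not rise steadily with its input. An effect can grow, vanish or reverse along the range.

In flies, optogenetic activation can produce opposite preferences at different brightnesses, for unknown reasons. That limited evidence justifies suspicion in worms without predicting a direction. She may see avoidance, but indifference or attraction at maximum could coexist with avoidance in dim light, and lead her to reject a useful hypothesis.

No outcome at full brightness, however precise, can therefore stand for the lower doses. She should test 1, 5, 20 and 100 percent output with the same timing, recording irradiance at the agar. Each level needs its own controls, since light itself may alter preference, and a check that the worms crawl normally. She should test the genotype-by-dose interaction, repeat effective doses in new worms, and report attraction or avoidance together with the dose that produces it.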